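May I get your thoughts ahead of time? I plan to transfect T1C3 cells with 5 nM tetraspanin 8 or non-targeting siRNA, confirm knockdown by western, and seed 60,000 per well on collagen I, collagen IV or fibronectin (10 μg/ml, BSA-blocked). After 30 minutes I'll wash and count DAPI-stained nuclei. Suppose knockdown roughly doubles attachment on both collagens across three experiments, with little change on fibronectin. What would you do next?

Let's ask what a wash-and-count assay needs from the cells. It relies on an adherent cell type, a single-cell suspension and an interval too short for division to matter. T1C3 melanoma cells suit it, and their pigment should not trouble a count of nuclei. Could knockdown just make them healthier or generally stickier? That would have to double attachment, and we would expect it to show on fibronectin too. Provided the fibronectin wells are not already at their ceiling, that explanation is weak.

We also have only one siRNA, so an off-target effect remains possible. The low 5 nM dose reduces that risk, and a matrix-selective change fits the way tetraspanins regulate integrins. It is worth confirming during the follow-up, but it is not the likeliest explanation.

So we take the result as evidence that tetraspanin 8 restrains early attachment to collagen, and we go after the collagen receptors. We repeat the assay with a second siRNA or a resistant rescue construct, adding blocking antibodies against β1, α2 and α1 integrins alongside isotype controls. We expect β1 blockade, and probably α2 blockade, to remove the extra attachment. In parallel, we measure surface integrins and active β1 by flow cytometry, using an activation-sensitive antibody such as 12G10. More surface receptor would point to expression or trafficking, whereas more active β1 at unchanged abundance would point to activation. If neither changes, we look at clustering.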